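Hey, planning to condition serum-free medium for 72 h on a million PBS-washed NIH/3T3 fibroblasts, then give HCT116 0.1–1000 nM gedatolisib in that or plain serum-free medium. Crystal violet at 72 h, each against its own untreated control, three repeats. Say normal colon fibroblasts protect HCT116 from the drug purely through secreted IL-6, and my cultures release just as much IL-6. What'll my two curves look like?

The first thing I'd ask is whether 3T3 cells can stand in for colon fibroblasts. They're an immortalized embryonic line and will secrete a different mixture, but if protection comes purely from IL-6 and you have just as much, tissue of origin shouldn't remove it. Species will, though. NIH/3T3 cells are mouse and HCT116 are human, and although human IL-6 works on mouse cells, mouse IL-6 doesn't effectively activate the human IL-6 receptor. Your medium could contain the full amount and still give HCT116 essentially no IL-6 signal.

Other mouse factors do act on human cells, and 72 hours of conditioning will use up some nutrients, so baseline growth may differ. Normalizing each arm to its own untreated control handles most of that. Any remaining shift wouldn't be evidence for the IL-6 mechanism you're after.

I'd condition the medium with human colon fibroblasts, such as CCD-18Co, and add an arm with an IL-6-neutralizing antibody. Recombinant human IL-6 in plain medium makes a good positive control, and a phospho-STAT3 blot after about 15–30 minutes will show whether the cells respond.

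As planned, expect two essentially overlapping curves, with crystal violet staining falling as gedatolisib rises and about the same IC50 in both. You won't get the IL-6-driven rightward shift, even though the protection by human colon fibroblasts is real.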